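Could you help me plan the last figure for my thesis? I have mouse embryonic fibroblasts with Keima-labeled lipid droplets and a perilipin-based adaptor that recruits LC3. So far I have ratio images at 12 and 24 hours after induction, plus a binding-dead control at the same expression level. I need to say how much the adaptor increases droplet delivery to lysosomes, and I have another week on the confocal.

The usual first move is to count strongly acidic droplets. However, incoming lipid can blunt lysosomal acidification, making an effective adaptor look weak. This rests mostly on uncalibrated dyes in cell lines, so test it directly.

Spend the week collecting stacks with tagged LAMP1 and a lipid dye for each construct and time. Count fully surrounded droplets, then ask what share Keima detects. If that share drops with induction, base your figure on enclosure. Also assay surface LAMP1 and triglyceride released over six serum-free hours. If both rise, even enclosure probably understates total delivery.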